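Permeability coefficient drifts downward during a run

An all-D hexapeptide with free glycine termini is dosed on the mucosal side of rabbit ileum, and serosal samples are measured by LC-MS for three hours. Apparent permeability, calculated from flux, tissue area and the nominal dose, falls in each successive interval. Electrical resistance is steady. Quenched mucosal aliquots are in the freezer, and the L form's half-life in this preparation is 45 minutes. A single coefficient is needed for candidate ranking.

Most people would average the intervals, assuming a constant donor concentration. However, glycine is achiral, so these termini remain cleavable despite adjacent D-residues. Start from twice the L half-life, or 90 minutes. Then 2^(−180/90) leaves only a quarter of the dose, making late permeability look about fourfold too low.

Evidence for that doubling is limited and mixed, so assay the frozen aliquots. Include products trimmed at either or both ends, as the leading fragment can switch. Divide each interval's flux by area and its measured mean donor concentration of intact peptide.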